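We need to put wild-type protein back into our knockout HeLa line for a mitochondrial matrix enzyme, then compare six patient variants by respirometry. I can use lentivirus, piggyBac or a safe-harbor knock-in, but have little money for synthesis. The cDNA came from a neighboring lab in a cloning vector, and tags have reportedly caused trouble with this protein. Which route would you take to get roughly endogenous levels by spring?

I'd use lentivirus at single copy, with untagged cDNA behind a modest promoter, and work with selected pools. It is cheap, takes about two to three months, and averages out the clonal differences that plague HeLa respirometry.

Sequence the cDNA first and compare it with the transcript used to number the patient variants. Clones made for bacterial expression often lack the mitochondrial targeting presequence, which you can restore by RT-PCR from parental HeLa. Amplify just the coding region with a Kozak sequence, since leftover upstream bases can occasionally shift initiation to a later methionine and cost you the presequence. Keep the native N terminus and stop codon, and drive selection from an IRES or separate promoter, since 2A peptides leave extra residues. If your knockout still expresses Cas9 and its guide, silently mutate the target site. Then make the six variants by site-directed mutagenesis, which needs only primers.

Pilot wild type with PGK and UbC or EFS promoters. Transduce so that 10 to 20% of cells are infected, keep at least several thousand founders, and select with a drug the line doesn't already resist. Blot against a dilution series of parental lysate and choose the promoter that lands within about twofold, because overexpression can hide mild defects. Confirm that the protein runs at its mature size, fractionates with mitochondria and rescues respiration before making the panel.

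Make two or three independent pools per variant, alongside wild type and empty vector. Match them by copy number or mRNA, since low protein may be the variant's real defect. Grow everything in high glucose with 1 mM pyruvate and 50 µg/mL uridine so impaired cells aren't lost. Include parental cells in each run, titrate FCCP, normalize to cell number, and supply substrates that depend on your enzyme.

If all the promoters are too strong, truncate one. Weakening the Kozak sequence also works, but encourages downstream starts, so recheck mitochondrial localization if you do. PiggyBac is a good alternative if virus work is awkward, though copy number varies more. I'd choose a safe harbor only if you already have a landing pad line.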